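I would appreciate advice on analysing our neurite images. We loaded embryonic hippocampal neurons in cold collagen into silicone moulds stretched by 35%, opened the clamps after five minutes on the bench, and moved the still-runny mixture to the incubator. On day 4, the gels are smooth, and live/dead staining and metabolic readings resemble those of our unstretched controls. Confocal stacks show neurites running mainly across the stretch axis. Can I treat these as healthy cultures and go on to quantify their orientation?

Yes, you can take those results at face value. Healthy-looking neurons can mislead when a mould is released around collagen that has already set and viability is checked only hours later. Most may then die by day 3. Your mixture was still runny when the clamps opened, so no finished network was compressed. Your day 4 measurements also cover the period in which that loss would have appeared.

Proceed with the standard analysis. Define the intended direction as perpendicular to the stretch. At several depths in each stack, trace neurite segments and record each angle θ from that direction. Average cos(2θ) to obtain one score per gel, where zero means no net alignment and one means perfect alignment. Score the controls against the same mould axis, treating gels rather than individual neurites as your samples.

If you have a collagen channel, score the fibrils likewise to see whether they share the neurites' direction. Report survival and orientation separately, and keep your present casting schedule. There is no reason to remake these cultures.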